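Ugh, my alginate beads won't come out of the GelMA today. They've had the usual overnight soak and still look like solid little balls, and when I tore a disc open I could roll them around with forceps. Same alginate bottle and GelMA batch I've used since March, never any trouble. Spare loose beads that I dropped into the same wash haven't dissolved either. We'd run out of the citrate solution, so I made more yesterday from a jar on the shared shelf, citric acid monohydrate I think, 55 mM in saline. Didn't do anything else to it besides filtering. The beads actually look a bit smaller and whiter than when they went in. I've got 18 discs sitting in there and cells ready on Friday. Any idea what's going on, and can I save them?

Your new wash is almost certainly citric acid rather than sodium citrate, and the discs can very likely be saved. Unadjusted 55 mM citric acid is around pH 2, where citrate barely binds calcium and alginate turns into insoluble alginic acid. That explains the smaller, whiter beads and why the loose ones survived too. Check the jar and dip a pH strip in the wash to confirm.

Take the discs out now and rinse them in several generous changes of calcium- and magnesium-free PBS, about 15 minutes each, until the rinse stays near pH 7. Meanwhile, make 55 mM trisodium citrate (16.2 g/L of the dihydrate) in saline, adjust to pH 7.4 and filter. If you only have the acid, neutralize it with NaOH, which takes about three equivalents, or roughly 6.6 g per liter, added gradually with a pH meter. You can also use 50 mM EDTA at pH 7.4 to 8.

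Try the new solution on your spare acid-soaked beads, which should clear and dissolve within about an hour. Give the discs 5 to 10 mL each with gentle shaking, ideally at 37 °C, change the solution after an hour or two, and leave them for the usual overnight soak. Tear one open in the morning. If beads remain, check that the pH hasn't dropped and give them another day in fresh solution.

Crosslinked GelMA usually tolerates a night at this pH, though it may swell or soften a little. Once the beads are gone, wash three or four times in PBS over several hours, then soak in medium, ideally on Thursday night. If the medium turns yellow, keep washing. Discs that match your usual size and feel should be fine for Friday, but note the acid exposure. If they are noticeably softer, or the experiment depends on exact stiffness, use them as a pilot. Casting a few replacements today would cover you either way.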